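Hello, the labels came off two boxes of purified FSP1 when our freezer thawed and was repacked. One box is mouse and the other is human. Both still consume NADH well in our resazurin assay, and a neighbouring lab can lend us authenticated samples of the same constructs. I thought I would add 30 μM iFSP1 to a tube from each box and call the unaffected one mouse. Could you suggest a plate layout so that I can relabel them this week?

Compare the boxes at about 2 μM iFSP1, after confirming that dose on the borrowed proteins. At 30 μM, probably neither will be unaffected. Although the compound spares mouse FSP1 in cells, expect the purified mouse enzyme to drop to about a third of its activity while the human enzyme almost stops.

On the first plate, give each authenticated protein a dilution series from 0.01 to 100 μM, if it stays dissolved, plus solvent controls and blanks. Hold NADH and resazurin constant. Fit the corrected fractional activity to 1/[1 + ([I]/IC50)^h], with h as the slope. The IC50 values should fall around 0.3 μM for human and 13 μM for mouse, but these are provisional guides. Multiply your own two values and take the square root to get the working dose.

On subsequent plates, run both unknowns beside both standards at that dose. Human should lose most of its activity and mouse should keep most. Relabel once independent repeats place each box within one of two separate reference ranges. Otherwise, request intact masses.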